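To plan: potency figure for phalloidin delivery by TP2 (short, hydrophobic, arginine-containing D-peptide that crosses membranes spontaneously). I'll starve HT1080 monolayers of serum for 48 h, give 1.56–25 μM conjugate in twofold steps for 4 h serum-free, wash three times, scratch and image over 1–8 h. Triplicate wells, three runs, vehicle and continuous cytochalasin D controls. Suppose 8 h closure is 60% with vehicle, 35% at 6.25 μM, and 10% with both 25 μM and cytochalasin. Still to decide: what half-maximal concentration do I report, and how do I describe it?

Let's put the two ends of the response on the board. Vehicle gives 60% closure and cytochalasin gives 10%, so we have a window of 50 percentage points. Halfway is 35%, which is exactly what we see at 6.25 μM. The top dose is our only stated point at the floor, but it matches a strong actin-blocking control, so 10% is a reasonable lower plateau. Even if the true floor were zero, the midpoint would only move to 30% closure, probably less than one dilution step higher.

Now, could we be measuring membrane damage or death? A hydrophobic, cationic peptide can be lytic, and dead cells don't close gaps. To account for our midpoint, though, it would have to disable a substantial share of the monolayer at about 6 μM. TP2 is a spontaneously translocating peptide that crosses bilayers with little disruption at low micromolar levels, so that is unlikely. Extensive lysis would also show up in our images as debris, detachment and holes away from the scratch. Unconjugated TP2 and a dye-exclusion check at the top dose would support the attribution, but we have no reason here to discard the number.

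Could washout make the effect fade before we read it? Phalloidin binds filamentous actin tightly, so delivered material should largely stay through eight hours. The value will still depend on loading time, so we state that alongside it.

We report an apparent EC50 of about 6 μM for inhibition of HT1080 scratch closure by TP2-phalloidin, measured at 8 h after a 4 h serum-free exposure and washout, and normalised between vehicle and cytochalasin D. We fit all five doses for the final value and confidence interval. This is the applied conjugate concentration giving half the maximal effect, a functional measure of delivery potency. It does not give the cytosolic phalloidin concentration or the fraction delivered.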